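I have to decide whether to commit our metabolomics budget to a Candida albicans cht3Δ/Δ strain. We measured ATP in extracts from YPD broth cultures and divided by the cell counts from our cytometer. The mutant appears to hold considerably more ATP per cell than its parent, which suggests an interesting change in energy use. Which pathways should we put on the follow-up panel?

Repeat the measurement with separated cells before choosing pathways. This mutant clusters in YPD broth, so several cells count as one event and inflate ATP per cell. Grow both strains at 30°C on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) for 24 hours, restreak for 14 hours, and harvest directly into PBS. Separation should be normal there, but evidence is limited, so confirm it microscopically. Because medium also affects metabolism, recheck the broth result by counting individual cell bodies. Fund the panel only if a difference survives correct counting.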